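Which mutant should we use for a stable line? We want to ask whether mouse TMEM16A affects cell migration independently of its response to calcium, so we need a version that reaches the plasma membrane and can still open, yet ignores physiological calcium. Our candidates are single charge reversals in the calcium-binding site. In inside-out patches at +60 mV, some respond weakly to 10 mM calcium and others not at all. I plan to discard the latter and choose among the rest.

Screening with very high calcium is customary, but it could discard your best candidates, since calcium-insensitive channels look just like absent ones. Strontium shares that problem. Test with the ion these mutations affect least, even though it is about a thousandfold weaker on wildtype: cadmium. Finish each calcium series with 10 mM CdCl₂ on the cytoplasmic face, omitting chelators. You need not introduce a cysteine. Shortlist mutants that lack calcium responses but give a reversible cadmium current that untransfected patches do not. Failure with both ions leaves a candidate unproven.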